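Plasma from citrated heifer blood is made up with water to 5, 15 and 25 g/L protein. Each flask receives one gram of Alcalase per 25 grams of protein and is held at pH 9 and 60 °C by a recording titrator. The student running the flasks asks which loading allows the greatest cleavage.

Small solutes arrive in proportion to protein, and so does enzyme. Dividing one by the other cancels the loading, so dilution never reduces solute per unit of enzyme. This may explain why even 5 g/L can read about a third low. The solutes must therefore be removed. Dialyse cold against distilled water (14 kDa cutoff) until the bath holds near 1 µS/cm, reassay protein, and rebuild the series from that value. Expect higher, flatter hydrolysis. As the evidence comes from one plasma source, check against untreated plasma at 5 and 25 g/L.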